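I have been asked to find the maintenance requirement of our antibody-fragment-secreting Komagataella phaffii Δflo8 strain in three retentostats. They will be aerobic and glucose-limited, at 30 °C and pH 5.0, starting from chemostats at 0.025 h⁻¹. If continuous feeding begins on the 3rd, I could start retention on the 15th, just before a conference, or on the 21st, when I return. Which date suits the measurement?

Ordinarily I would leave them running, since both dates are past five volume changes. But that count only tells me the medium has been replaced. With this yeast under these conditions, waiting 18 days instead of 12 almost doubles retentostat maintenance, and viability and biomass yield suffer as well. Six more days mean only about five doublings, yet that is no protection. Delaying all three equally would just give all three the penalty. I will switch every reactor on the 15th, at day 12, and arrange sampling cover while I am away.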